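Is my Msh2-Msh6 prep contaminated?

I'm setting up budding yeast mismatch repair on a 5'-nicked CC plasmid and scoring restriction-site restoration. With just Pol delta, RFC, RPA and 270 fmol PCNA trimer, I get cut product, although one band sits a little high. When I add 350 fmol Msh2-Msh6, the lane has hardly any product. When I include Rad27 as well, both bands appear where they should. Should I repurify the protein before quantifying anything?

Probably not, as this pattern is expected. Your high band carries a flap, made when Pol delta displaces the nicked strand. Msh2-Msh6 suppresses that reaction through its PCNA interaction, and it needn't bind the mispair to do so. At your ratio to PCNA, 350/270 or about 1.3, hardly any displacement survives. Rad27 or Exo1 then restores yield as mature repair. To check, raise PCNA above Msh2-Msh6 without nuclease, and product should return. Quantify Rad27 against your nearly empty lane, because subtracting the polymerase-only lane would undercount repair.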